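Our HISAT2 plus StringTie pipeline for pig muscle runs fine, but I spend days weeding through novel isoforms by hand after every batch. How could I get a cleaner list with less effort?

Replace the hand review with a scripted filter based on junction support and recurrence across animals, plus a screen for repeat artefacts. Most of the clutter is usually pre-mRNA, fragments and one-off junctions, which simple rules remove well.

1. Tighten the assembly. Run HISAT2 with --dta and known splice sites, and set strandedness correctly in both programs. Give StringTie a current Ensembl pig annotation and start with -j 3 -c 2.5 -f 0.05, as the defaults are permissive. Before assembling, run EASTR on each BAM and the guide annotation. HISAT2 can invent introns between nearby similar repeats, and these can pass the motif and recurrence rules below. Expect more benefit with ribo-depleted than poly(A) libraries, and check that the removals are mostly unannotated.

2. Merge all batches into one catalogue with stringtie --merge, using -G, -T 1 and -f 0.05. Requantify every sample against it with -e.

3. Classify models with gffcompare. Keep class j for novel isoforms, and put multi-exon u, x and i models in a separate list of possible new genes. Set aside novel single-exon models and classes c, e, p and s, plus m and n unless you study intron retention.

4. Require every novel junction to have a canonical motif and at least five uniquely mapped reads in three or more animals. Portcullis or regtools can supply the evidence.

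5. Keep isoforms reaching about 1 TPM and 10% of their gene's expression in at least three samples. Apply this within groups so that breed or treatment-specific forms survive.

6. Flag models spanning two genes, and treat the myosin heavy chain cluster, titin and nebulin separately. Similar paralogues and repeated exons make their assemblies unreliable, and the repeat screen may remove real junctions there.

Tune the thresholds on a batch you have already curated, checking how many of your accepted isoforms survive. Then store your decisions by chromosome, strand and intron chain, because MSTRG identifiers change with every merge. You should only ever need to review new chains that matter to your question.

It also pays to compare against RefSeq, since some apparent novelty is just missing from Ensembl. If the list is still too long, SQANTI3 offers further filtering, and long reads from a few muscle samples would give you a firmer reference to reuse.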